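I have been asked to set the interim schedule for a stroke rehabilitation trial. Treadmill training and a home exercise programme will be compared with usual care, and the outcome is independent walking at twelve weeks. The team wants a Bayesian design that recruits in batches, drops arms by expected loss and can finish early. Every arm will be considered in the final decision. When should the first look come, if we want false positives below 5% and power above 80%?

My first thought is to calibrate an ordinary single-stage trial and attach the looks afterwards, since the maximum size and final rule stay the same. That would leave the error unknown. There is a simulated Bayesian design, with a control and two experimental arms, in which expected-loss dropping raises familywise type I error with both held constant. Whether our walking trial behaves that way is something I have to find out.

I still need the single-stage calculation as a starting point. At maximum size, it must give type I error below 5% and type II error below 20%. If it fails, I revise the size or the superiority margin.

Next comes the step that matters most. I give all three arms the walking rate expected under usual care and simulate at least 5,000 trials at the fixed total, with dropping allowed from the earliest look the team wants. Any trial declaring either programme superior counts as a false positive. If fewer than 5% do, that first stage stays. Otherwise I move one batch into the first stage and repeat until it passes. Passing need not restore the single-stage rate, and I should warn the team that a sizeable share of patients may be enrolled before anything adapts.

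Then I confirm power by simulating a worthwhile improvement in walking.

For early finishing, I need a threshold: the expected gain in the probability of a correct decision that justifies another batch. Tuning it last is workable, though I have no evidence that this order is best. I replay stored null and alternative simulations across a grid of thresholds, choose the largest that meets both error targets, and validate on 5,000 fresh trials under each scenario.

I will propose the earliest first look that passes, together with its validated threshold.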